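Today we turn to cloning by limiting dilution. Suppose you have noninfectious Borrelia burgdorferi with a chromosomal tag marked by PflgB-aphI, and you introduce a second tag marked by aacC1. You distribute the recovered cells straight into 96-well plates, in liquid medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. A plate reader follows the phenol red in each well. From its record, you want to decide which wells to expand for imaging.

The reader detects acid from growing cells, and here those cells may be your untransformed parent. Although we call PflgB-aphI a kanamycin cassette, it can also push the minimum inhibitory concentration of gentamicin, the MIC, from roughly 20 to roughly 80 µg/mL. At 40, a well can turn yellow without containing a single transformant. So use at least 80, and try the dose on your tagged parent before transformation day.

Here is how you do that. Take the parent, a strain with neither marker, and a strain with aacC1. Give each a twofold gentamicin series, say 10 to 640 µg/mL, with duplicate wells and a drug-free pair. You add 100 µL of culture at 20,000 cells per mL to 100 µL of drug, so make the drug double strength.

Leave the plate at 34°C in 5% CO2 for four days or longer, and then go to the dark-field microscope, because a few live cells will escape the reader. Look at no fewer than five fields per well. One motile spirochete means growth. Wait several more days for any change to orange or yellow. Your MIC is the lowest concentration that is still red and free of swimmers.

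Now choose a dose at or above the parent's MIC and comfortably below the resistant strain's. You have room, since aacC1 protects into the hundreds of micrograms per milliliter. Doubling the parent's MIC, perhaps to 160, makes sense for a longer selection with more cells, though that margin has not been validated. Hold kanamycin at 200.

Alongside your cloning plates, seed a no-DNA plate at identical density and read it for just as long. If you already picked wells at 40, regrow them at the higher dose next to the parent, then check the new tag by PCR. Finally, these numbers have a narrow basis, so measure again for another background, another cassette, or semisolid plates.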